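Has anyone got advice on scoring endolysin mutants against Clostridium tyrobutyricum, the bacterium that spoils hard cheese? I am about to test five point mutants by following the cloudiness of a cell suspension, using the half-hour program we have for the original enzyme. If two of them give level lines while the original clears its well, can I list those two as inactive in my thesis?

No, because slow enzymes can start late. On pneumococci without reductant, Pal mutants missing non-catalytic cysteines idle for an hour or more before lysing cells rapidly, and at least one kills roughly like wild type by three hours. That isn't established for your bacterium, so check by running the level mutants for three hours beside enzyme-free cells, with your usual dose and buffer. A late plunge well below the control means half an hour misses activity, and you should give lag and maximal rate separately. Otherwise, write "no lysis" with the dose and duration.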